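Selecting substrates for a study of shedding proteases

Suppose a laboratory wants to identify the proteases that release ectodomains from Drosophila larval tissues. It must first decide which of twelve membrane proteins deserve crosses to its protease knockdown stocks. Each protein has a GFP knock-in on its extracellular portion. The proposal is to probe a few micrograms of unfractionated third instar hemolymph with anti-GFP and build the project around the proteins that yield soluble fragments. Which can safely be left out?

None can be excluded until the blot's miss rate has been estimated. Westerns of this kind fail to detect many tagged proteins known to circulate, about half or more as a rule of thumb. Equating a blank with an absence of shedding could thus remove true substrates from every later experiment.

Begin with a panel of several known circulating proteins, tagged in the same manner as the candidates. A solitary positive control verifies the procedure but supplies no rate. Run the panel and an untagged line at the intended load and at one several times greater, bearing in mind that a gain from heavier loading has yet to be demonstrated. The panel is informative when bands of the expected size can be told from background and the absences counted.

Next, compare the proportions of panel members and candidates detected at equal load. Similarly low proportions mean that the assay could account for the missing fragments, although they establish shedding for no particular protein.

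Where panel members remain undetected at the greater load, try enriching those samples by GFP immunoprecipitation. Its benefit is uncertain, and recovery of those members is the test. An especially important candidate can also be overexpressed from a UAS transgene. This can make an undetectable protein visible in hemolymph, although the evidence amounts to one example. It requires an additional line and leaves circulation at native levels unproven.

Why should a circulating protein give no band? The cause is not known. GFP may interfere with folding, stability or trafficking, or be removed during processing. Alternatively, a small load and antibody background may conceal the band, in which case a more sensitive blot would reveal it. Low expression cannot be presumed, because transcript abundance does not always predict detection.

The panel therefore governs the selection. If nearly all its members appear at one load, screen at that load and give blank candidates lower priority. If many do not, regard those candidates as unresolved and test for shedding by another method before omitting them.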